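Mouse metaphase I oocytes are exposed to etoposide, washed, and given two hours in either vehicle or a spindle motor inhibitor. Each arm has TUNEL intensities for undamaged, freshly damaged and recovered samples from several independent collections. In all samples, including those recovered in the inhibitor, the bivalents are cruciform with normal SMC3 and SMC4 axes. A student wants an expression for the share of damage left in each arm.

Begin with how a spread acquires its signal. Within the linear range of detection, a simple model of the mean intensity is

I = B + kaN,

where B is background, k is the signal per labelled DNA end, a is the fraction of ends the enzyme can reach, and N is the number of ends.

Let undamaged oocytes carry N₀ ends. Etoposide adds D more, of which a fraction f survives recovery. If a is constant, the undamaged, freshly damaged and recovered intensities are

U = B + kaN₀,

F = B + ka(N₀ + D),

R = B + ka(N₀ + fD).

The constancy of a is the assumption that matters most. When damaged metaphase I oocytes recover without microtubules, as in nocodazole, their bivalents become disorganised and TUNEL falls although damage persists. The inferred cause is a fall in a, which intensity alone cannot distinguish from a fall in N. Because that change needs both damage and recovery without a spindle, the sample to examine is the one damaged and then recovered in the drug.

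Here that very sample has cruciform bivalents and normal cohesin and condensin axes, like all the others. The structural change is absent, so the ordinary derivation goes ahead.

First, subtract the baseline to remove background and pre-existing ends. This gives F − U = kaD and R − U = kafD.

Second, divide to cancel the labelling factors and the initial damage:

f = (R − U)/(F − U).

Third, calculate f for each arm in each collection, using that arm's own U and F and identical staining and imaging settings.

Finally, compare f between arms, with collections as the replicates. The fraction repaired is 1 − f, and a reproducibly smaller f can be read as more repair.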